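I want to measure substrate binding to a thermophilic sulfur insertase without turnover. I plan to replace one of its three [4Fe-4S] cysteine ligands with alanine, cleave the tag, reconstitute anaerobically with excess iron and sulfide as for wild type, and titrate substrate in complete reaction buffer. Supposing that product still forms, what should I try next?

Best answer: You would be treating a partly dismantled system as a stopped one, when a well-supplied remnant can carry much of the load. Cells with supposedly dead ORAI calcium channels keep generating calcium spikes, probably sustained by a tiny inward leak. Your remnant is the two-cysteine site, which reconstitution probably reloads. Product could send you hunting for wild-type contamination that isn't there.

Removing one ligand leaves this enzyme about two-thirds active after reconstitution, with a nearly normal spectrum. Compare A410/A280 against wild type before and after that step, since the defect is clearest in freshly purified protein. Then make the doubles and the triple, and look for activity to fall progressively. Use the triple if it stays folded, still binds substrate and makes negligible product at your highest protein concentration.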